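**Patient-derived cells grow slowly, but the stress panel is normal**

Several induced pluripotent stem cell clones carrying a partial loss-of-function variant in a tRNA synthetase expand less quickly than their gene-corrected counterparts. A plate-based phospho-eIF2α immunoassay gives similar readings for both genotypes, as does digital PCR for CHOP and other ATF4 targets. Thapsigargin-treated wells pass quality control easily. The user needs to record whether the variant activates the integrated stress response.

**Explanation:** Under prolonged mild stress, ATF4 translation can be elevated while phospho-eIF2α and target transcripts appear unchanged. More precise instruments may not help if adaptation has dampened the signals themselves. Passing the thapsigargin check confirms only that intense activation registers.

**Action:**

1. Introduce a red reporter controlled by ATF4's two upstream open reading frames, together with GFP on its own copy of the same promoter. Keep transduction under 50% and sort uniformly.
2. Treat both genotypes for 24 hours with vehicle or the pathway inhibitor ISRIB, titrating around 500 nM.
3. Run at least 5,000 single cells per sample by flow cytometry on four days. Normalize each median red/GFP ratio to that day's vehicle-treated corrected cells.
4. Supply blue-tagged wild-type synthetase or tag alone, and compare blue-positive cells.

**Interpretation:** Record activation if variant clones consistently exceed 1 and both ISRIB and the wild-type enzyme reverse the excess. Performance in stem cells is not established, so verify reporter induction with thapsigargin, exclude a simple loss of GFP, and test whether ISRIB's effect differs by genotype.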